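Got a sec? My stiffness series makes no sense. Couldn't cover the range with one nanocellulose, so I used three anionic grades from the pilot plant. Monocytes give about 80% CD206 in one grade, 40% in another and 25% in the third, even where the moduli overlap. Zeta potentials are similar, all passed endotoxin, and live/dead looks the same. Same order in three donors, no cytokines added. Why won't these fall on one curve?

Most likely you've changed surface chemistry along with stiffness, and the cells are responding to that. Anionic grades can carry different groups and still have similar zeta potentials. Without cytokines, phosphate tends to induce CD206 strongly, carboxylate less and sulfate barely, so I'd guess those are your three grades, in that order. With the same order in three donors, I'd trust the difference.

These are the causes I'd consider, likeliest first:

- The charged groups differ in type or density. Type can matter even at equal density, though the mechanism is unsettled and the ranking may not hold for every supply. Ask the plant which group each grade carries, confirm by FTIR or elemental analysis, and get the charge in mmol/g by conductometric titration. Equilibrating in complete medium can even out ion binding, but the real fix is using one chemistry.
- The networks differ. Matching modulus across grades often means different solids content, pore size and stress relaxation. Replot CD206 against solids content, and compare relaxation in medium at 37°C.
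- One grade carries something soluble, such as biocide, process residue or microbial glucan, which endotoxin and viability tests can miss. Thorough washing or dialysis should reduce the effect.

The quickest experiment is to soak each cell-free gel in medium for 48 hours, spin out the fibrils, and put that medium on monocytes on plastic. Alongside, grow cells on thin coatings of each washed grade, where bulk mechanics matter much less. If the ranking follows the medium, something is leaching out or being depleted. If it follows the coatings, it's the surface, and if it appears only in 3D, suspect the network. Compare cell recovery too, since uneven release can skew percentages.

For the stiffness series, use one grade and vary concentration, accepting a narrower range and that fibril density changes too. For high CD206, choose phosphorylated fibrils and centre the series on 0.5% w/v. If you need the full range, alginate with varied calcium crosslinking lets you hold polymer content constant. Plot your existing data as three separate curves, and add CD163, CD86 and secreted IL-1β next time, since CD206-positive cells in phosphorylated gel can lack CD163 and release more IL-1β than cells on plastic. A grade that gives 80% CD206 without cytokines may be your more interesting result.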